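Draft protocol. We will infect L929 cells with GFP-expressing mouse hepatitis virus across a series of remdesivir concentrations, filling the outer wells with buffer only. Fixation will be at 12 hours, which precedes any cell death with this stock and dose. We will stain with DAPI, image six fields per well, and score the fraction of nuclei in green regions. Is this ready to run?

Comments. Edge evaporation is a common concern, but the outer wells hold no samples. The score does rely on a marker during a harmful treatment, which can hide affected cells, as when a macrophage reporter misses many apparent macrophages in injured zebrafish retina. For that to happen here, cells must have lost their signal. Late in this infection, dying syncytia do lose GFP and get scored as uninfected. Your cells will be fixed before any die, so proceed as drafted.

1. Fix at 12 hours and segment the nuclei.
2. Set the GFP threshold from uninfected wells.
3. Score the fraction of nuclei in green regions.
4. Calculate inhibition against same-plate vehicle and uninfected controls.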